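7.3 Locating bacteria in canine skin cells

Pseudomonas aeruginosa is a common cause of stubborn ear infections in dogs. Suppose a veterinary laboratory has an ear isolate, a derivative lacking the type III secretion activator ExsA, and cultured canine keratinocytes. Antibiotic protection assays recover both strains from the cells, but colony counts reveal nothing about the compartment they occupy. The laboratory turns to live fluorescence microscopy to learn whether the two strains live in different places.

Treating two strains alike is fair only if the treatment leaves the behavior of interest intact. Arabinose-inducible GFP is attractive because bacteria killed before induction stay dark. However, induction can depress type III secretion and, with it, spread through the cytoplasm. The parent then comes to resemble its mutant, which remains vacuolar regardless.

The strains should therefore carry different labels. Fit the parent with a GFP fusion to a type III secretion promoter and supply no inducer. Reserve inducible GFP for the mutant, in which that promoter is silent. Apply amikacin and propidium iodide at 3 hours, having confirmed that the isolate is susceptible, and give the mutant 1% L-arabinose half an hour later. Record location in invaded, dye-excluding keratinocytes, ignoring brightness differences.

This choice has a price. Parent bacteria that never activate secretion are invisible, so vacuolar residents are undercounted and conclusions apply to the expressing population.

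The induction effect has been characterized in a single background with one construct. For a veterinary isolate, first compare the parent's spread under each label and its secreted proteins with and without induction.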